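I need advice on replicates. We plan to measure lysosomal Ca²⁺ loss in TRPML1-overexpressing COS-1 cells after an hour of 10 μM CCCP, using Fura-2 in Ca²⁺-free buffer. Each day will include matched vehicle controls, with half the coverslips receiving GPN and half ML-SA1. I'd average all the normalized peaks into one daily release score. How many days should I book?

Drift between days is the familiar worry, and your matched controls deal with it.

Before counting days, look at the averaging. It treats two probes as repeats of one measurement, although only one works through a gate that your treatment affects. If a gate is kept ajar, the supply behind it can dwindle even as triggered flow increases, and combining those readings cancels real effects.

GPN roughly reports the supply, whereas ML-SA1 acts through TRPML1, which CCCP-derived oxidants sensitize. Your score would understate the loss and could sit near one however many days you booked.

Expect a smaller GPN response and a larger ML-SA1 peak, despite the overexpression. Increased opening probably more than offsets the Ca²⁺ that leaks away. Run a pilot with four groups, giving each probe to treated and vehicle sister coverslips, with ML-SA1 titrated below saturation. Calculate a baseline-subtracted, treated-to-vehicle ratio for each probe on each day. Set the number of days from the size and scatter of the GPN effect, since loss is your question. Analyse the agonist ratio separately, because a rise alongside falling GPN suggests a tonically active channel.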